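Ask anyone who edits mammalian cells, and they'll expect a permanent, harmless edit to hold its frequency. But deliver the editor with polyethylenimine, and the edited fraction can slide. The cells that received the most editor probably also received the most toxic reagent, and their neighbours multiply while they recover.

Or take *Streptococcus agalactiae*. Grow it for a night or a few in defined medium, and mutants with altered control of fatty acid synthesis can spread, possibly because no fatty acids are supplied. You may end up crediting their growth to the wild type.

Both times, the cells you care about lose their share of the flask while you wait.

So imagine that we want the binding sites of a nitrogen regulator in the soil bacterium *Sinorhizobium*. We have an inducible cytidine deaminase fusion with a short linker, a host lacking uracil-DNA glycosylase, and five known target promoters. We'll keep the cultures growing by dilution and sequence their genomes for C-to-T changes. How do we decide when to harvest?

Who might fall behind here? The cells carrying our signal, because mutations in promoters and genes can slow division. Their less edited sisters would spread like those streptococcal mutants, and we would report too few targets. Gentler delivery can't rescue us, since the cost would lie in the edits themselves. Nor can we eliminate growth, because replication fixes them.

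We therefore look for an optimum. In *Pseudomonas*, editing can climb for about a day and then decline across targets with inducer still present, probably because the edited cells are outcompeted. Our organism may behave differently, so we measure it. Start by inducing at an OD600 of about 1.0 and diluting fivefold into fresh inducer every 12 hours. Save a pellet each time for three days, Sanger sequence those five promoters, and send the most edited time point for genome sequencing.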